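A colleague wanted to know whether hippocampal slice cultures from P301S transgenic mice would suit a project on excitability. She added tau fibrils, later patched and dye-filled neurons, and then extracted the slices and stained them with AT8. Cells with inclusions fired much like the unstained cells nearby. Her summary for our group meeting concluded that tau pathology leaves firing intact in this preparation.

That conclusion is premature, because both groups may be affected. Extraction can erase widespread seed-induced AT8 staining, so she should compare the unstained cells' firing with that in unseeded P301S slices. Findings differ between labs, and even unseeded slices can show diffuse phospho-tau, so she also needs to stain seeded and unseeded slices without extraction. If AT8 distinguishes them, she should classify unextracted cells, counting above-baseline staining without inclusions separately as early pathology. If both stain strongly, she should omit that class and identify inclusions by MC1, pFTAA or extraction.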